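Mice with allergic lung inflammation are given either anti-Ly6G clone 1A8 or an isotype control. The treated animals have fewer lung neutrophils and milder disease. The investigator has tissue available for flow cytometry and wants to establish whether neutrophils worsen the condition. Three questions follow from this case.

A quick verdict could blame neutrophils for damage done by eosinophils.

1. Why could that happen? Eosinophils in allergic lungs can express Ly6G, so 1A8 may remove both populations.

2. What should be measured first? Compare absolute eosinophil numbers between groups, gating CD11b-positive, Siglec-F-positive, CD11c-low cells without using Ly6G. Preserved numbers support a neutrophil role.

3. What if they fell? Deplete eosinophils at least as thoroughly with anti-CCR3, including its own isotype and verifying that neutrophils remain. Unaltered disease implicates neutrophils, whereas improvement leaves their role unresolved.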